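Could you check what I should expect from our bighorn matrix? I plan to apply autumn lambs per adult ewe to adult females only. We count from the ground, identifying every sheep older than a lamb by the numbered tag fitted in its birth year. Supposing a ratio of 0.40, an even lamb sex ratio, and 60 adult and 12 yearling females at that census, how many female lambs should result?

You are dividing by a class that has close lookalikes, and a rate comes out low whenever those get counted in. In ordinary sheep surveys, yearlings of both sexes probably often pass for ewes, so applying the ratio to adults alone loses lambs.

For that to happen, though, age has to be judged by appearance. Yours comes from tag records, so a yearling stays a yearling however much it resembles its mother. The adults in your ratio are the same class as the adults in your matrix.

Expect 0.5 × 0.40 × 60, or 12 female lambs. Use lambs per adult ewe as planned, with no contribution from the animals that are yearlings at that census.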